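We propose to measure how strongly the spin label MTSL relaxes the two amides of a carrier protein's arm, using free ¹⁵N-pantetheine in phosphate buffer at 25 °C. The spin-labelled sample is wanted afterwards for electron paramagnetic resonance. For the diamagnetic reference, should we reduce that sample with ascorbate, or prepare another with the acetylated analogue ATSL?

Letting one label substitute for another gave me pause, because labels can alter which contacts a molecule favours. A dye, for instance, can destabilise one of two orientations in which proteins bind, making a weak mutation look like a complete block. On an intact carrier protein, ATSL can restrict the arm and double key peaks despite a single mass, probably by docking in two ways. That would exaggerate distances, and there I would ask for ascorbate-reduced MTSL.

Docking, however, requires a protein surface, and free pantetheine has none. Reduction would also destroy the radical you need later. Prepare the ATSL sample in matching buffer, confirm that each amide gives a single peak, since docking is only the likely cause of doubling, and then subtract its relaxation rates as usual.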